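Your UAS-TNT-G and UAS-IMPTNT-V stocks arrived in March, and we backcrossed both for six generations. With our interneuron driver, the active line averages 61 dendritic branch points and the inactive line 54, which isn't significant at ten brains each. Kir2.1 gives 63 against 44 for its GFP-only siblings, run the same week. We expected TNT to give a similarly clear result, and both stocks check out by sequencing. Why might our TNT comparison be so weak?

My best bet is that your inactive TNT control is raised. IMPTNT-V can alter branching slightly itself, so using it as the only baseline can hide part of TNT's effect. Active TNT and Kir2.1 agree closely (61 and 63), while their controls differ by ten branch points (54 and 44). Against 44, TNT would look about as strong as Kir2.1, though that comparison across crosses is only suggestive.

- The inactive toxin may retain some activity, though that isn't established and might explain only part of a gap this large. Its insertion, linked variants or heavy expression of the protein could also contribute. Six backcrosses leave nearby DNA in place, and sequencing the transgene wouldn't reveal any of these.
- The backgrounds may have different baselines, if the Kir2.1 stock wasn't backcrossed to the same strain. In that case, 54 could be normal and TNT's effect really smaller.
- Sampling noise could contribute at ten brains each, so check the confidence interval on that seven-point difference.

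I'd run both TNT lines alongside driver and GFP crossed to your backcross strain, with about 20 brains each, scored blind. Report all three pairwise differences with confidence intervals. If GFP alone gives about 44 and inactive TNT stays near 54, the control isn't neutral. Check that GFP brightness doesn't explain the counts. Label the cells independently of GAL4, if you can, to see whether the shift persists without the driver, which would implicate the insertion or linked background. An independent inactive insertion could fix that, but wouldn't remove residual activity, so keep GFP alone as your baseline and report both controls.

If GFP alone also gives about 54, confirm TNT expression by antibody. With good expression, excitability may simply matter more than evoked release.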